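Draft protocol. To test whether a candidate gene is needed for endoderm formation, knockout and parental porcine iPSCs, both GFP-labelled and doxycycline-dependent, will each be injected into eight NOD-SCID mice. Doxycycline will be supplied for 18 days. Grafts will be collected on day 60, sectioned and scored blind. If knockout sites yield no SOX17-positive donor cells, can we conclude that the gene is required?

Comments. The draft scores an absence six weeks after removing the stimulus on which the cells' growth depends. Where tissue persists only with continuing help, something missing at the end may have formed and then been lost.

Porcine grafts can shed most of their volume in the first week without doxycycline, probably because they still need the reprogramming transgenes. After only 18 days there will be little to spare. Both groups could come up empty, and a knockout that merely grows more slowly could fall below detection first. You would then credit the gene with a role in endoderm that it may not have. The comparison needs grafts grown to equal size under induction and collected shortly afterwards.

1. Give 2 mg/mL doxycycline in the drinking water from injection onward.
2. Withdraw it as each tumor nears 10 mm, within humane limits. Seven weeks is a provisional estimate, and the genotypes may differ.
3. Measure daily and harvest seven days later, when all three germ layers can already be detectable. Collect early if the diameter halves or reaches 5 mm, and compare grafts with similar withdrawal times.
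4. Stain for SOX17, βIII-tubulin and smooth muscle actin in GFP-positive cells. Interpret missing endoderm only if knockout grafts contain the other two lineages and parental grafts contain all three.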